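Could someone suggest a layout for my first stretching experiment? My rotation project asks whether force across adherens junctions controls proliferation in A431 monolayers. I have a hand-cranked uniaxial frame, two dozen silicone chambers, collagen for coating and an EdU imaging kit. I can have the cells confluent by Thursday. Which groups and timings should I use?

Get a focal adhesion kinase (FAK) inhibitor before Thursday. Stretch by itself gives no clear EdU change in confluent A431, whereas stretch with FAK inhibited gives a reduction that depends on junctions. FAK is activated by stretch and probably counteracts them. Outcomes aren't uniform among labs, so build the check into your layout.

Split the chambers four ways: vehicle static, vehicle stretched, inhibitor static and inhibitor stretched. Use 10 µM PF-573228, added two hours early and never washed out. Crank to 20%, wait six hours, then give 10 µM EdU for two hours without releasing. Reserve chambers to confirm that FAK Tyr925 phosphorylation climbs with stretch and that the drug stops this.

Express each stretched labeling fraction relative to its static control. A lower value with inhibitor points to masking, while similar values mean it uncovered nothing. Redo runs with lifted cells or barely labeled controls.

If you see the reduction, confirm it with an independent FAK block. Then stretch α-catenin and control knockdowns in the inhibitor, each with static partners, to see whether it needs junctions.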